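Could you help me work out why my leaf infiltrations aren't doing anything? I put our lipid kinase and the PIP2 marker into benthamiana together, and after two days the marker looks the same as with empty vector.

Most likely the marker can't show the increase. In pavement cells the vacuole presses the cytoplasm against the membrane, so bound and free marker look alike. Compare nuclear and cytoplasmic strand signal, which should fall with recruitment. If controls are already fully membrane-bound, use a lower-affinity probe.

The kinase may also be poorly expressed. Check by fluorescent tag or western, and score only cells with both constructs. Try kinase at OD600 0.4, marker at 0.1 and p19 at 0.1, with 150 µM acetosyringone, imaging on days two and three.

Include a known active PIP5K and, ideally, your kinase-dead version. If only the known enzyme shifts the marker despite good expression, suspect your kinase's activity or tag position. Before calling it inactive, or if neither shifts the marker, measure PIP2 by 32P labelling of leaf discs. PLC-delta PH markers can miss even a large rise in Arabidopsis roots, though that may not hold in leaves.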